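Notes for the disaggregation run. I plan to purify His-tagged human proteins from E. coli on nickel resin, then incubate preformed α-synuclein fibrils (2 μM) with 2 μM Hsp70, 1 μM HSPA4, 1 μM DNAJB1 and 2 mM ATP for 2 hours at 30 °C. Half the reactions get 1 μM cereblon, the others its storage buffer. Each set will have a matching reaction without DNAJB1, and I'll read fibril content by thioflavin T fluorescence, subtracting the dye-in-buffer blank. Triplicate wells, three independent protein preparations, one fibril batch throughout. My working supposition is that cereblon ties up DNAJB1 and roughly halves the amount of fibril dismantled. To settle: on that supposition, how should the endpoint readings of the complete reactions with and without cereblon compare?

Thioflavin T becomes strongly fluorescent when binding along the cross-β surface of a fibril restricts its internal rotation. Released α-synuclein monomer gives almost no signal, so within one fibril batch the reading roughly follows the amount of fibril left. DNAJB1 recruits Hsp70 to the fibrils and stimulates its ATP hydrolysis, while HSPA4 drives nucleotide exchange. Without DNAJB1 there should be very little disassembly, so those wells serve as the intact-fibril reference.

Could cereblon or the chaperones light up the dye themselves? The dye-in-buffer blank would not remove that signal, but soluble, folded proteins at 1–2 μM usually contribute little compared with amyloid. Hsp70 and HSPA4 are also the same in every reaction, and cereblon is present in its own control without DNAJB1, so any fluorescence it adds cancels when I take the drop within that set. DNAJB1's small contribution is common to both complete reactions. To mimic inhibition, substantial extra fluorescence would have to appear only when cereblon and DNAJB1 are together, and there is no particular reason to expect that. The planned comparison is adequate.

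On my supposition, the complete reaction with cereblon should read higher than the complete reaction with storage buffer, because more fibril survives. Both should read below their matching controls without DNAJB1, and those two controls should be similar.

It is the drop in fluorescence that halves. For illustration, if the controls read 100 and the chaperones alone bring the signal to 60, adding cereblon should leave it near 80. The actual size of the drop will depend on the fibril batch and chaperone activity, so I will calculate it for each protein preparation, averaging the triplicate wells and treating the three preparations as the replicates. The cereblon endpoint should fall about midway between the uninhibited reaction and the intact-fibril level.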